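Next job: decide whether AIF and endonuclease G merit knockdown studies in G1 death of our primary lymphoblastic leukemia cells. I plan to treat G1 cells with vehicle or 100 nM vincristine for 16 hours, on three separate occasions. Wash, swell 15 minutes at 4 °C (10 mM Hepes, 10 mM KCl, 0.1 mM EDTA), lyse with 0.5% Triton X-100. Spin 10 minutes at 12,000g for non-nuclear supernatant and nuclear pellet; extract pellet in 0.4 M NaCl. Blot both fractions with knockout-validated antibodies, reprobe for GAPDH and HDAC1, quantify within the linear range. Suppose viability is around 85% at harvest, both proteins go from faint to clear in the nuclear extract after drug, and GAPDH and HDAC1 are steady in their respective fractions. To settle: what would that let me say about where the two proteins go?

This protocol was built for soluble transcription factors in healthy cells, so I need to ask whether it suits mitochondrial proteins in dying lymphoblasts. It relies on nuclei surviving lysis and everything else leaving the pellet.

Could dying cells leak nuclear protein or carry cytosol down? With 85% viability and steady GAPDH and HDAC1, a redistribution large enough to turn faint bands clear seems unlikely, and leakage would work against the increase.

Mitochondria matter more, because intact ones pellet at 12,000g and neither marker tracks them. However, 0.5% Triton is far above its micellar threshold and should dissolve their membranes, especially with so little cytoplasm per cell. The faint vehicle bands suggest that carryover and binding to chromatin after lysis are both low. Vincristine would have to increase these substantially, which is possible but less likely than nuclear entry. Reprobing for COX IV would cheaply check carryover.

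I could therefore say that both proteins accumulate in the nuclear fraction while most cells are still viable, consistent with nuclear translocation, and that justifies knockdowns. My supernatant pools cytosol with dissolved mitochondria, so it may barely change and cannot show mitochondrial release. That would need imaging or digitonin fractionation, while the knockdowns will test whether either protein contributes to death.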